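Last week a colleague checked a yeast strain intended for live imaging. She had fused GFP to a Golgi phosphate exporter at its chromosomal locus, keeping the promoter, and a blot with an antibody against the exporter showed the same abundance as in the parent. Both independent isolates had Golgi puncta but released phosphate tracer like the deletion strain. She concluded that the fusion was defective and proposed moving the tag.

Her conclusion is sound. A functional Golgi exporter can imitate a deletion when it is greatly overproduced, probably by spilling into the plasma membrane. Here the gene sits at its own locus and the protein is present in normal amounts, so there is no surplus to blame. Persistent high release should be read as loss of function. She should move the tag or lengthen the linker, retain the same promoter, and repeat the assay with the parent and deletion strains. She can adopt whichever version restores parental efflux.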